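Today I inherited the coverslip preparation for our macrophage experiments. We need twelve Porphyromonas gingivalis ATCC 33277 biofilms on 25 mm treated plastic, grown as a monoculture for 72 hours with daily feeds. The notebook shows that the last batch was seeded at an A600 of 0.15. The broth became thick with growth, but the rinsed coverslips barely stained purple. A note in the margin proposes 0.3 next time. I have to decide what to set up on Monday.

Thick broth tells me the bacteria grew, so attachment is the likely failure. Doubling the inoculum could make that worse, because this strain can leave less biofilm when seeded heavily. I will go down to 0.01 first, which should establish despite the feeds.

I will wash a 48-hour culture once in PBS and resuspend it in brain heart infusion with hemin and menadione, pre-reduced for at least two days. If it reads 0.9, then 45 mL needs 0.01 × 45 / 0.9, or 0.5 mL of stock. I will keep the 72 anaerobic hours, replace about three-quarters of the medium daily, and finish with one gentle PBS rinse.

The reversal has only been described informally by one laboratory, so I want to see it here. I will include 0.003, 0.03, 0.1 and 0.3, repeat with three independent cultures, and choose by retained crystal violet above a medium-only coverslip. Species-specific qPCR can corroborate that, although it counts dead cells and free DNA too. If the wells stay clear, I will check viability and the chamber.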